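A membrane biochemist who sees transport stop without calcium, and resume with it, will naturally assume that the transporter senses calcium. In negatively charged vesicles at low salt, though, this can happen even with the protein's calcium-binding region removed. The ions are probably holding the membrane together.

A yeast biologist may likewise blame α-synuclein's particular properties when it forms spots in cells with disturbed lipids. But ordinary fluorescent protein does so too once anchored to the membrane, because such cells handle that whole class of cargo badly. Each experiment changes two things and credits one.

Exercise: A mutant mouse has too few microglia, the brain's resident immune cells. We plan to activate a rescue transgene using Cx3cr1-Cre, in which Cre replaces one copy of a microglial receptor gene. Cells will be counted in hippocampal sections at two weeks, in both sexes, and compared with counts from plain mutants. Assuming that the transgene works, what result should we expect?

Solution: These animals also differ in two ways. Restored expression is the intended change, corresponding to calcium sensing or α-synuclein's identity. The missing receptor copy is the incidental one, corresponding to membrane stability or cargo load. The counts will reflect both, so they could be higher, equal or lower. A driver that worsens the shortage will hide rescue, while one that relieves it will exaggerate rescue. Healthy Cre carriers don't settle the matter, since a mutant may be more sensitive.

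Whether this driver matters here needs testing. The suspicion comes from flies, where limited evidence shows one copy of repo-GAL4, a lethal insertion in a glial gene, increasing an already excessive nerve cord length by nearly half.

A prediction becomes possible only against mutants carrying the same driver. Add littermates with one Cre copy and no rescue transgene. A working transgene should raise counts above theirs, even if it merely matches plain mutants. Report that difference and its confidence interval as the rescue, and use Cre-only versus plain mutants to estimate the driver's own effect.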